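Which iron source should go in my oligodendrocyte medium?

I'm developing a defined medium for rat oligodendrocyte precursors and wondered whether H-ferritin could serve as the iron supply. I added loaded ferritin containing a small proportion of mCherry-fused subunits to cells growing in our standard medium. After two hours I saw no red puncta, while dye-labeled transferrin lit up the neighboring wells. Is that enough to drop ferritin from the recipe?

Best answer: No, because cells could get plenty of iron from it and stay dark. Work out fluorophores per particle divided by iron atoms per particle. Three mCherry molecules on a cage holding 3,000 atoms is one per thousand, whereas labeled transferrin is on the order of one per atom. A bulky surface tag could also interfere with the receptor. Either is only a possibility, but more detector gain won't fix the second.

See whether untagged ferritin relieves a shortage. Your standard medium probably already satisfies the cells, so withdraw transferrin and iron salts until Tfrc mRNA rises. Make sure they remain viable and still endocytose normally.

Keeping transferrin out, add loaded ferritin, apoferritin, heat-denatured loaded ferritin, ferric ammonium citrate, or buffer. Match the iron doses, and match apoferritin by protein. Give separate wells holotransferrin to show that recovery is possible. After a day or two, look for lower Tfrc and restored growth.

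If intact loaded ferritin beats the ferritin controls and free iron, keep it as a candidate. You still won't know its entry route or whether replete cells use it.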